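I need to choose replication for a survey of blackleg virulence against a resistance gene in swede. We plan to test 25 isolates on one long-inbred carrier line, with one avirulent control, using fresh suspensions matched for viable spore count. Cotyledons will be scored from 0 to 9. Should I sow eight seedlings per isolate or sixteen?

Uneven inoculum would be most people's concern, but matching viable counts covers that.

I notice instead that every replicate shares one inbred background. Any defect fixed in that stock will recur in every measurement, however many I make. Inbred flies can hatch so poorly on their own that, as sole controls, they conceal a mutation's harm. My swede might likewise conceal the gene's benefit, and sixteen seedlings would just give a more precise overestimate of virulence.

I don't know that it does. But in canola, host background can weaken LepR1 enough for avirulent isolates to score 7 or 8, even while another avirulent isolate behaves perfectly.

I will sow eight, and spend the spare space on the susceptible parent and on comparing carrier backgrounds with several avirulent references and a virulent one. High scorers will remain undetermined until tested on a line that strongly restricts all those avirulent references.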